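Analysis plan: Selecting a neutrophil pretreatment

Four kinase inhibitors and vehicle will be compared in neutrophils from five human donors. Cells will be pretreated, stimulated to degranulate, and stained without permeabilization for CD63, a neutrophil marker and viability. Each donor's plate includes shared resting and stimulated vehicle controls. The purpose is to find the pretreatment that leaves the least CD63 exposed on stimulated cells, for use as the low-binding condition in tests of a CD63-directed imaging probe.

Surface CD63 can mislead when it stands in for granule secretion. It also arrives on other vesicles, and kinase disruption may lower its resting level, so a ranking of release would require a cargo assay and a baseline for each drug. Here, exposed CD63 is itself the quantity of interest. The probe binds it whichever vesicle delivered it, and a reduction serves equally well whether it arose before or during stimulation. The standard comparison with shared controls will therefore be used.

1. We will gate live, single neutrophils and exclude toxic pretreatments.
2. We will record median CD63 fluorescence as the primary outcome and percent positive as a secondary outcome.
3. We will use the resting vehicle wells to confirm that stimulation worked.
4. Within each donor, we will calculate remaining signal as 100 × stimulated drug value / stimulated vehicle value.
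5. We will select the drug with the lowest mean across donors, regarding differences within noise as ties.

The findings will be reported as surface CD63 remaining after stimulation.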